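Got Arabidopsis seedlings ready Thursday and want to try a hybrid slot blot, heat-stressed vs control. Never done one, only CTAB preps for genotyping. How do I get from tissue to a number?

I'd extract DNA with your CTAB method, blot it with the S9.6 antibody, and divide the hybrid signal by a DNA loading signal. Before Thursday, get RNase H, RNase III, RNase T1, positively charged nylon and a dsDNA antibody.

- Harvest three independent pools per condition, about 200 to 500 mg each. If you have no established stress, try 37°C for an hour. Freeze immediately in liquid nitrogen, since recovery can erase the effect.
- Grind frozen and extract gently, limiting the warm incubation to about 15 minutes at 55 to 60°C. Leave out RNase A, which can degrade hybrids. Chloroform extract, precipitate and dissolve in TE.
- Treat about 5 µg with RNase T1 and RNase III, because S9.6 also binds double-stranded RNA. Split it, incubate half with 5 units of RNase H and half with buffer alone for two hours at 37°C, then clean up and quantify by Qubit.
- Load 200, 100 and 50 ng in 100 µl TE onto prewetted nylon under gentle vacuum, without denaturing. Make a duplicate membrane and UV crosslink both at 120 mJ/cm².
- Block for an hour in 5% milk in TBST. Probe one with S9.6 at about 1:1,000 and the other with anti-dsDNA, overnight at 4°C. Wash, add HRP secondary for an hour, wash again and image several ECL exposures.

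In Fiji, measure background-subtracted bands at a loading where signal still tracks the dilution. Divide S9.6 by dsDNA, subtract the matching RNase H value, and express each replicate relative to the control mean. RNase H should remove most of the signal; if it doesn't, repeat the digestions before trusting the number.

Methylene blue can replace the dsDNA antibody, though it is less sensitive. Total DNA includes chloroplast and mitochondrial hybrids, so isolate nuclei first if your question is specifically nuclear. Freeze spare tissue too, so a failed first blot doesn't cost you another sowing.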